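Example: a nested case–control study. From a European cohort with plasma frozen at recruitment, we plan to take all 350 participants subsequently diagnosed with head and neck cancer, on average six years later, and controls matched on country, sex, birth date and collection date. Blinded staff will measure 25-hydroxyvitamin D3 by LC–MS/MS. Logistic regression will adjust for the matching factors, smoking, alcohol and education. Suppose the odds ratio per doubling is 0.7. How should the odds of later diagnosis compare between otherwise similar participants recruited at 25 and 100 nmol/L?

Going from 25 to 100 nmol/L is two doublings, so the arithmetic is short, but I first want to check whether anything that touches the plasma could distort that scale.

I'll start with the tube and freezer. Liquid citrate, if used, dilutes plasma by roughly 15%, while EDTA and heparin hardly dilute it. A common proportional loss only shifts log concentration by a constant, leaving the odds ratio per doubling intact. Plastic could adsorb a greasy sterol, but 25-hydroxyvitamin D3 is held by a large excess of binding protein and survives freezing and thawing well. Matching on country and collection date also roughly balances tube type, storage time and season. To create an odds ratio of 0.7, losses would have to be several percent greater in future cases, and I see no reason for that in samples banked before diagnosis.

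Next come extraction and measurement. Solvent releases the analyte from its protein, after which it can stick to surfaces, and phospholipids or tube additives can suppress ionisation. The usual isotope-labelled internal standard experiences nearly the same effects and corrects for them. The 3-epimer may be counted too if the column doesn't resolve it, but it typically adds only several percent in adults, which is small beside a fourfold contrast.

That leaves the interpretation. Smoking and drinking are strong causes of these cancers and are imperfectly recorded, so residual confounding could explain an appreciable part of the association. That limits a causal claim, but I'm being asked for the comparison the model predicts.

Taking the fitted log-linear relationship across this ordinary range of concentrations, I get 0.7 × 0.7 = 0.49. Participants recruited at 100 nmol/L should have about half the odds of later diagnosis of otherwise similar participants at 25 nmol/L. This does not establish that supplements would halve their risk.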